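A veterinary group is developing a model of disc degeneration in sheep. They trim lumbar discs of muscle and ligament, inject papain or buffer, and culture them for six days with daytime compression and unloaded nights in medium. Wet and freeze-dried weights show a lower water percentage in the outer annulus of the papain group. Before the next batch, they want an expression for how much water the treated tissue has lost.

Those unloaded nights let trimmed discs take up medium, so the buffer group may have moved too.

Write water content as W = 100 × (wet − dry)/wet, and call an animal's fresh value F. Culture with buffer adds a change S, and culture with papain adds a change D:

Buffer = F + S

Papain = F + D

Papain − buffer = D − S

The group wants D but has measured D − S. This is negative even when D is zero, provided the controls swell.

Separating the terms requires F. Randomize each sheep's discs among buffer, papain and sampling on dissection day, with identical washing. Estimate S, D and their difference for each region, accounting for animal and adjusting confidence intervals for multiple comparisons.

Negative D supports dehydration. Positive S, with the interval for D inside a preset margin around zero, means treated tissue lacked the swelling. Positive S with negative D means both contributed.

Evidence for this swelling is thin and varies between labs, so check S in sheep with a fresh-versus-buffer pilot.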